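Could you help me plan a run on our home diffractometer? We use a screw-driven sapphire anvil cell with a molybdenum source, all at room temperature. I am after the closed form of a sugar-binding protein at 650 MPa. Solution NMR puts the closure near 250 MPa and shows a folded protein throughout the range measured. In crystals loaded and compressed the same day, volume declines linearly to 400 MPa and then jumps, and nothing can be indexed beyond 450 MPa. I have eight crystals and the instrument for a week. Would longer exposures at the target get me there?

Sharp reflections require molecules throughout the crystal to share nearly the same conformation. At a pressure-induced transition, they seem to need a long time to change together, and quick loading can leave a disordered mixture. Longer exposures cannot restore that order. Whatever your anvils are made of, I would try an overnight incubation well below the transition.

1. Make sure the crystals are stable in your pressure medium for several days. Enriching the mother liquor with PEG 400 may help, but test the concentration on your own crystals.
2. Take 450 MPa as the threshold. If you change the medium, sacrifice one crystal to find it again, following resolution and volume. Do not use the NMR value, because packing shifts the equilibrium.
3. Bring an unused crystal to about 300 MPa. This follows the starting guess of two-thirds of the threshold and lies within your linear range.
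4. Leave the screws alone for 12–16 hours. This is the step that matters most, so arrange the week around it. Carry on even if the reflections weaken.
5. Measure the pressure again, then advance to 650 MPa. You could add 50 MPa every 5–10 minutes, though that rate has not been tested.
6. Begin collecting when pressure and lattice constants hold still. If diffraction is lost, repeat with a new crystal and a longer incubation or another incubation pressure.
7. Plot volume against pressure and look for a break, which may go upward. Confirm closure against an ambient structure in identical medium, since concentrated PEG can bind and order loops by itself.

The support for this comes from a single protein in one crystal form, so treat your first run as a test. The shortest useful wait is unknown, as is whether a very slow ramp or a wait above the transition would serve. If the protein unfolds, or the closed form cannot fit your lattice, incubation is unlikely to help.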